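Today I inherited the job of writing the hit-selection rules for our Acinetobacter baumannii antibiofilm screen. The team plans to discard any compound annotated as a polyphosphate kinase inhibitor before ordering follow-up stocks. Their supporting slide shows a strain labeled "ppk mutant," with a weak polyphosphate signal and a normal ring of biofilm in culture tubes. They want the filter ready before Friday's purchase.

The label says only "ppk," and this organism has two PPK1s. Low polyphosphate with intact biofilm fits loss of PPK1B. PPK1A contributes little to the pool but can control biofilm, so our filter might throw away working compounds. I will keep those hits, search our genome by protein similarity, and locate the mutation. Then I will test each paralog's mutant for biofilm regardless of its polyphosphate level, complementing defects and combining mutations if none appears. Other groups' findings are mixed, so anyone applying this filter must check their own strain first.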